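A detector cannot separate a label's signal from a specimen's own optical contribution in the same channel. In calcium imaging through a mouse's cleared skull, running can brighten the image independently of calcium. Blood absorbs light, and constricting vessels possibly let more through. Mice carrying a calcium-insensitive fluorescent protein reveal this imitation of neural activity.

**Worked case**

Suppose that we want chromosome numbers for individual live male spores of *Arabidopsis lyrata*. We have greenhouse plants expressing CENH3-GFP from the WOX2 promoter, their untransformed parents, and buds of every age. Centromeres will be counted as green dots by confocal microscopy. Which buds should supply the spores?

Here too, living tissue shares the reporter's channel, and its changes may pass for signal. Dots correspond to neural activity, and untransformed parents to the control mice. In *A. thaliana*, meiocytes, tetrads and young microspores can contain one autofluorescent green dot, a false centromere lasting until the mid-uninucleate stage. Reports vary between laboratories, and in *A. lyrata* this is only a suspicion.

Start with late uninucleate microspores, where, in *A. thaliana*, WOX2 labelling has appeared and the single nucleus remains decondensed. Calibrate that choice by imaging both plants' bud series with identical settings. Accept a stage when parental spores lack dots and reporter dots are distinct, then count through whole nuclei in three replicates of at least 100 spores.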